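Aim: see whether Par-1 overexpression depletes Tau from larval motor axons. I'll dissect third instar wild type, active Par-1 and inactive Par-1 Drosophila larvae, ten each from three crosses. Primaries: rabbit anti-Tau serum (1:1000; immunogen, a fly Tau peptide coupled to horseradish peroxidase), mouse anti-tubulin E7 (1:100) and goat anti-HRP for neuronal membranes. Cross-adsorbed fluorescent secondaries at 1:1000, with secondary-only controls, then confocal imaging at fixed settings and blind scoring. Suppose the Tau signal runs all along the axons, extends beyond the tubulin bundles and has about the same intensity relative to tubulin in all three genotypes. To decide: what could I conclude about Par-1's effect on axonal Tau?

The interpretation depends on what the rabbit serum recognises. Immunisation with a peptide coupled to horseradish peroxidase raises antibodies against the carrier as well as the peptide. In Drosophila, anti-HRP antibodies bind a carbohydrate epitope abundant on neuronal membrane glycoproteins, which is exactly why the goat anti-HRP marks neurons.

This contribution is likely to be large. HRP is strongly immunogenic, the serum is not described as purified, and anti-HRP sera commonly stain well at 1:1000. The goat antibody may compete for some sites but cannot be assumed to block them. Signal along the entire axon and beyond the tubulin bundles fits membrane staining, which could remain constant while Tau falls. Secondary-only controls and cross-adsorption cannot reveal this, because the secondary is correctly detecting rabbit IgG.

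No conclusion about Par-1's effect on axonal Tau follows, including that it has none. The Tau channel is probably reporting largely the HRP epitope, and close overlap with the goat channel would support that. Repeat with serum depleted against immobilised HRP and affinity-purified on the peptide, or with an antibody raised without HRP. Confirm that staining disappears in tau-null axons before comparing genotypes, and check tubulin separately before using it as the denominator.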